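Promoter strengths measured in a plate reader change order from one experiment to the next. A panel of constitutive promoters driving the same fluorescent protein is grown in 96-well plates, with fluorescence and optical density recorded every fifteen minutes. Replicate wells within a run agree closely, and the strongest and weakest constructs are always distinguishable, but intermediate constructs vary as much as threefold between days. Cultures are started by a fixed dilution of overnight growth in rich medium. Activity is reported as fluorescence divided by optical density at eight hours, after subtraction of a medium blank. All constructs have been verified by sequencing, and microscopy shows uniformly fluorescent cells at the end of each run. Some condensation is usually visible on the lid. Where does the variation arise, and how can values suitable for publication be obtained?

The likeliest source is growth state. A fixed dilution of overnight cultures gives different starting densities and lags, so the eight-hour reading catches a different growth phase each day. Fluorescence per OD rises as growth slows and the protein stops being diluted. To check, replot the existing fluorescence data against OD: if the rankings settle at matched OD, timing is responsible.

For publishable values:

1. Standardise the inoculum. Grow overnights from fresh colonies, dilute into assay medium for at least five exponential doublings, then start all wells at the same OD, around 0.01.
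2. Measure a rate. Over a fixed exponential OD window, multiply the slope of fluorescence against OD by the specific growth rate. This may also rescue the existing runs.
3. Control condensation, which distorts OD. Prewarm the plate and lid, keep the lid 1 to 2 °C warmer if possible, fill the outer wells with water and randomise positions between runs.
4. Correct and normalise. Subtract a promoterless strain's autofluorescence at matched OD, fix the gain, and express activity relative to a reference promoter on every plate.
5. Replicate across at least three days, reporting variation between days, since wells are only technical replicates.

If variation persists, switch to a single batch of defined medium and cross-check by flow cytometry at matched OD. Promoters that still overlap should be reported as indistinguishable.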